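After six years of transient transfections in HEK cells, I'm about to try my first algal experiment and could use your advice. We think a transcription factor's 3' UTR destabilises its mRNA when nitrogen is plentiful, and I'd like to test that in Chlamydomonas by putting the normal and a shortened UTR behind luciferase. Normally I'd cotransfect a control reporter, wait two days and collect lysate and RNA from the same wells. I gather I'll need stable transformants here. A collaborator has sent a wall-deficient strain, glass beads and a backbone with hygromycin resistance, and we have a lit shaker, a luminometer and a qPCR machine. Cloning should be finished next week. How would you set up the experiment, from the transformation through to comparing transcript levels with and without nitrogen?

I'd compare pools of transformants, since random integration makes individual clones vary enormously.

Use codon-optimised luciferase and linearise well away from the UTR. Vortex 300 µL of cells (10⁸/mL) with 0.3 g beads, 1 µg DNA and 5% PEG 8000 for 15 seconds. Recover overnight, then plate on TAP with 10 µg/mL hygromycin, including a no-DNA control. Do three independent transformations per construct.

Non-expressers can dilute pooled RNA towards background, hiding differences. This varies between labs, so after 7 to 10 days, check luciferase in about 160 colonies per construct, with and without nitrogen. If most express, pool at least 200 colonies per transformation. Otherwise, retest and pool each transformation's five brightest under starvation, reporting them as top expressers alongside the fraction expressing.

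Grow briefly to mid-log, wash twice and split into TAP with and without nitrogen. Collect RNA and lysate at 0, 2, 6 and 24 hours. Normalise luciferase RNA to CBLP, checking its stability and that signal clears untransformed and no-RT controls.

Your hypothesis predicts a higher starved-to-replete ratio with the full UTR. Confirm destabilisation with an actinomycin D chase.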